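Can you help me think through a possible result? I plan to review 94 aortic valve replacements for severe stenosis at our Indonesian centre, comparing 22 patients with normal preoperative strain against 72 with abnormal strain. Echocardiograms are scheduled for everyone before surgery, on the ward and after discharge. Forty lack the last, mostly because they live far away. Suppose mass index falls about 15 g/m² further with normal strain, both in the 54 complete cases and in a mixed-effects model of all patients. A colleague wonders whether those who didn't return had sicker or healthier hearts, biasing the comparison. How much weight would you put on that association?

I'd treat it as a plausible but imprecise association, and the missing visits wouldn't be my reason to discount it.

For dropout to create the difference, it would have to select on mass regression differently in the two strain groups. Losing somewhat sicker or healthier patients from both would mostly shift their averages together. With about 43% missing, and assuming similar losses in each group, erasing a 15 g/m² advantage would require the absent patients to show roughly a 20 g/m² difference in the opposite direction. That is hard to credit when the main reason for absence is where they live. Distant patients might present later, but that gives little reason for the relationship with strain to reverse.

The mixed model also uses everyone's preoperative and ward measurements, so it allows for dropout related to those values. Its agreement is modestly reassuring, although both analyses get their late information from the same 54 people.

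The weight you give the estimate should mainly follow its confidence interval. Proportional losses would leave only about 13 patients with normal strain at follow-up, so the interval will probably be wide and could include zero. Report both estimates with their intervals, along with the numbers missing from each group and why, and describe normal strain as associated with about 15 g/m² more regression in this observational cohort.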